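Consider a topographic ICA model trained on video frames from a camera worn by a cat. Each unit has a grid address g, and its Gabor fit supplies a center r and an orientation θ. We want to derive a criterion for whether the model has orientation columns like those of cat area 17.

Reading columns from θ(g) confuses grid neighbors with visual neighbors. In cortex, r varies smoothly with surface position, so columns carry over into θ(r). The model orders g by energy correlation, leaving retinotopy merely local. Differently tuned clusters therefore overlap in r, so we must plot and test θ(r).

Columns would concentrate M similarly oriented centers into few of B ≈ M equal bins. With bin fractions p, their divergence from evenness, D = Σ p log(pB), would rise. Hence we require D to be unusually large relative to uniform random points and, since uneven placement also raises it, to shuffled orientations.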